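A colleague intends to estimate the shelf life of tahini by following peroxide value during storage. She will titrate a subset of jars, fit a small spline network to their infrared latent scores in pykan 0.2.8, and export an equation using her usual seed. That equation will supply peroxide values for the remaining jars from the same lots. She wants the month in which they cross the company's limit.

Most of her peroxide values will be calculated: spectra become scores, scores train a network, and conversion replaces its splines with formulas. On tahini, that last stage can deliver an excellent equation on one run and a useless one on an identical rerun, with no change in the network's R². A bad equation could distort the storage curve and move the crossing month.

She should first reserve titrated jars for validation and testing. She should then run ten seeds, repeating three about six times, including the one she will report, and keep each equation as it is produced. Her report should count failures and distinguish scatter within a seed from scatter between seeds.

Each equation needs a validation R² against titration and a fidelity, 1 − Σ(e − n)²/Σ(n − mean(n))², comparing its predictions e with the network's n. Fidelity under 0.5 is a reasonable ground for rejection, but passing does not ensure accuracy.

I recommend that she pick on both measures, test the chosen equation, and calculate shelf life from that saved copy.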